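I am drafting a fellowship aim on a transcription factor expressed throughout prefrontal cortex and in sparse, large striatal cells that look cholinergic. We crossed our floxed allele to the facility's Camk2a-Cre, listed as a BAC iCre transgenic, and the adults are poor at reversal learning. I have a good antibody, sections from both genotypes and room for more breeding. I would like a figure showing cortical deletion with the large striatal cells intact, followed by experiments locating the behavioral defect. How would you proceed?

Plan on those large cells losing the factor. Although known as a projection-neuron driver, BAC Camk2a-iCre recombines in approximately 80% of striatal cholinergic interneurons. They are so rare that this is easily overlooked among recombined spiny neurons.

1. Verify the strain in the facility's records. Independently made Camk2a drivers need their own numbers.

2. Double-label control sections for the factor and choline acetyltransferase (ChAT). Record f, the proportion of factor-positive cells containing ChAT, and also the proportion of ChAT cells containing the factor.

3. Give your breeding space to a Cre reporter cross, which is the key experiment. Find ChAT cells first, then score the proportion carrying reporter, r. Adult CaMKIIα staining will not answer this, since transient or ectopic Cre leaves a lasting deletion. My 80% figure rests on little data, confined to young rostral dorsal striatum.

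4. Predict the fraction of positive nuclei remaining as 1 − f × r, assuming protein turnover is complete and noncholinergic expressing cells escape. If nearly all your large cells are cholinergic, about a fifth should still stain.

5. Count positive nuclei per square millimeter at matched levels in knockouts and Cre-negative littermates. An efficiently excised allele should give an 80–90% reduction, though yours may recombine more or less readily than the reporter.

6. Quantify ChAT cell density independently. If it holds steady, the neurons survived deletion. If it falls, consider both death and marker downregulation.

7. If both regions lose the factor, test reversal learning after prefrontal viral Cre and, separately, with ChAT-Cre. ChAT-Cre also recombines in most basal forebrain cholinergic neurons, so stain those for your factor. If they express it, you will need a striatum-restricted manipulation or local rescue before assigning the deficit to striatal interneurons.

Write the aim with cortex and interneurons as competing explanations.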